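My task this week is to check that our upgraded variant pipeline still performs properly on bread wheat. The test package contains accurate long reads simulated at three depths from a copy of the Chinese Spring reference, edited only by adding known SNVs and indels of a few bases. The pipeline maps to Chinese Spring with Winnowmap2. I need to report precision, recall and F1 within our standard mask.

Does any read here lack a home in the reference? That is what undermines masks in divergent plants: such reads land confidently on other repeat copies, and I would then expect Winnowmap2 to trail minimap2. But these reads all come from the reference with tiny edits, so nothing is missing and filtering them by origin would tell me nothing. I'll run the pipeline unchanged, compare its calls with the planted variants, and report precision P, recall R and F1 = 2PR/(P+R) at each depth, separately for SNVs and indels.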